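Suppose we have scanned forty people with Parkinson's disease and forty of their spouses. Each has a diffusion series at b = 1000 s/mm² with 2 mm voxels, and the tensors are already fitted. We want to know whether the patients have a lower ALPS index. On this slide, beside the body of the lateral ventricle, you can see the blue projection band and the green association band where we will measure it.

Sample the purest colours and you may overestimate the index, unequally in the two groups. Colour shows only the dominant direction, so a minority of left–right fibres can raise Dxx, the numerator, while hue and fractional anisotropy (FA) look normal. Instead, divide the middle eigenvalue by the smallest, black out colour FA voxels above about 1.8, and place your regions in what survives, blind to diagnosis. That cutoff is empirical, so first check that it darkens known crossings. Report ordinary placement too, because masking can also remove real perivascular signal.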